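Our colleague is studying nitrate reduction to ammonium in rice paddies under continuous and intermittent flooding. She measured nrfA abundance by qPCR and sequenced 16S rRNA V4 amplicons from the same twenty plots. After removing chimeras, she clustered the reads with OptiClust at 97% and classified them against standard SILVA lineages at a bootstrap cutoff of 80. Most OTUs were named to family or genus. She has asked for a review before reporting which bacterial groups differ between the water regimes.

Her classification is appropriate, and she should proceed with it.

A project involving nrfA does prompt one check. When nrfA itself is sequenced, its clades cut across organismal groups. Closely matching references can belong to different phyla, which divides the classifier's votes and can strand OTUs at Bacteria. The remedy in that case is to prefix each rank of the reference lineages with the gene clade.

Here, however, nrfA was only counted by qPCR. The sequences being named are 16S rRNA, the marker on which SILVA's taxonomy is largely built. Similar references generally share a lineage, so there is no such conflict for prefixes to repair.

She can finish in the usual way.

1. She should record the SILVA release, the amplified region, and the cutoff, so that others can reproduce the names.
2. She should remove chloroplast, mitochondrial, and other off-target sequences, which rice roots can contribute, and inspect her extraction blanks.
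3. She should keep the existing OTUs and give each its deepest supported name. Some will lack a genus because V4 is short and many soil organisms are poorly described.
4. She should rarefy to a common depth, calculate Bray-Curtis dissimilarities from the full table, and compare water regimes by PERMANOVA, respecting any field blocks. Repeating the rarefaction about ten times will show whether the result is stable, and a dispersion test will help her interpret it.
5. She should test individual taxa with a differential abundance method that controls the false discovery rate.
6. She should present the qPCR results as a separate measurement, since a 16S name does not establish that an organism carries nrfA.

Her reference file needs no relabeling, and the reads do not need to be classified again.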